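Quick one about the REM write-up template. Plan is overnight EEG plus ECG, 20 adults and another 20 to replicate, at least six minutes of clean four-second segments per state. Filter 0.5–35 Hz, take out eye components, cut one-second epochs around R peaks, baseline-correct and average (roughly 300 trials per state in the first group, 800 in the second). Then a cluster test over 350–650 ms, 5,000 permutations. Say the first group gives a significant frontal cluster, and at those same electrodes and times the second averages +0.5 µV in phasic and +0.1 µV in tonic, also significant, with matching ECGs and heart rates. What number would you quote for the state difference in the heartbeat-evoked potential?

Let's start with what averaging assumes. It was developed for responses to external stimuli, where background EEG has no consistent phase at the trigger and the trigger brings no electrical artifact of its own. We should check both for heartbeats in REM.

Phasic and tonic REM do differ in their ongoing rhythms, but rhythms unrelated to heartbeat timing change the noise in an average without giving it a consistent sign. If we take roughly 10 µV of background, 800 trials leave about 0.35 µV per person, and 20 people bring that to about 0.08 µV per state. Averaging over 300 ms shrinks it further. To explain our result, those leftovers would have to reach 0.4 µV in the same direction, at electrodes and times chosen in different people. That is unlikely.

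The heart's own electrical field does survive averaging, but it would have to differ between states to create our contrast. Matching ECGs and heart rates, together with a window mostly after the T wave, leave little room for that.

So we quote about 0.4 µV, phasic more positive than tonic, over the frontal cluster within 350–650 ms, with the confidence interval from the paired differences. We use the replication value because selecting a significant cluster tends to inflate the first group's estimate.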